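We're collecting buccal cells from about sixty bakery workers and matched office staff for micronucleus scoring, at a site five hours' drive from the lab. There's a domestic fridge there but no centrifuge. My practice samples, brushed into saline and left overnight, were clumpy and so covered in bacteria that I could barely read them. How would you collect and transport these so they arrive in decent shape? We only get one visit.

I'd collect straight into Saccomanno's fixative, which stops the bacterial growth that saline allows and needs no centrifuge on site.

- Have everyone rinse twice with water to remove food, flour and loose bacteria.
- Brush each cheek with ten firm circles, swirl each brush into its own coded tube containing 10 mL of fixative, and shake to disperse clumps.
- Seal, refrigerate and transport in a cool box.
- At the lab, wash two or three times in Tris-EDTA-saline buccal buffer, syringe gently through an 18-gauge needle and filter through 100 µm mesh. Keep the second tube as backup.
- Stain with Feulgen and Light Green, since Giemsa makes bacteria resemble micronuclei.

If you can't get Saccomanno's, use 50% ethanol. Rehearse on a few colleagues first, including the full storage delay.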